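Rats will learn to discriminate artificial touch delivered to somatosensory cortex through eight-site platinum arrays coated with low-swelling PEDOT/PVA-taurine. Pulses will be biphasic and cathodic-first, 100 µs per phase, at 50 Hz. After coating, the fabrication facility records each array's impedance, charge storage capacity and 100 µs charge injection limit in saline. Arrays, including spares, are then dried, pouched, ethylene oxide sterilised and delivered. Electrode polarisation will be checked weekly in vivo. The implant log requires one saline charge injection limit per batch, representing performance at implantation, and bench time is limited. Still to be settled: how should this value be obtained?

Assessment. The logged value must describe the electrodes as they enter cortex. The facility's figure costs no bench time and already uses the correct pulse width, so the question is whether anything separates the coating it measured from the coating that is implanted.

Protein adsorption and restricted ion movement in tissue will lower the usable limit, but the log specifies saline, and weekly polarisation checks cover behaviour in the animal. Pulse rate is also unlikely to matter, since at 50 Hz nearly 20 ms separates balanced pulses. Variation between sites is real, although eight sites on one array give a reasonable estimate, and the facility's records show whether that array is typical.

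Processing is harder to dismiss. The facility tests a freshly made hydrogel, whereas the surgeon receives one that has been dried, exposed to warm, humid ethylene oxide and stored. Drying can draw PVA chains into hydrogen-bonded domains that do not fully reopen, and the sterilant may react with the network or alter the PEDOT within it. Low swelling reduces the strain that causes cracking and delamination, but does not guarantee that ion pathways recover. A 100 µs pulse uses only the rapidly accessible part of the coating, so its injection limit could shift even if slowly measured storage capacity barely moved. The coating may survive well, but every existing measurement precedes these steps, and the in vivo checks cannot separate processing effects from tissue effects.

The spares have been through the same treatment and can be tested without compromising an implant. The value will therefore come from one typical sterilised spare per batch, rehydrated in saline for the time allowed before surgery. Voltage transients will be recorded with cathodic-first 100 µs pulses, using the facility's reference electrode type and polarisation criterion, and the median of the eight sites will be logged. A substantial change is only a risk, but this short session can be relied on with good confidence to represent the implanted condition.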